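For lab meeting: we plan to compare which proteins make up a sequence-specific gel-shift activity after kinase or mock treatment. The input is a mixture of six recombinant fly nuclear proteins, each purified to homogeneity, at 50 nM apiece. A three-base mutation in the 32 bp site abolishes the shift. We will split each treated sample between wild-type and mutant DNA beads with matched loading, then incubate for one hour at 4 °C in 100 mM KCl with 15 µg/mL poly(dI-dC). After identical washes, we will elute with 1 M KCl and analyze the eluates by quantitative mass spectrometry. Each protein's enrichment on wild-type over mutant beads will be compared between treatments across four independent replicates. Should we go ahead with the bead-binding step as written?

What must survive the binding hour for this comparison to work? I need the kinase-treated proteins to stay phosphorylated and the DNA to stay intact. In nuclear extract, I would worry about phosphatases erasing the treatment, as well as nucleases and proteases. These six proteins are purified to homogeneity, so I see no credible source of those activities and no reason to add inhibitors.

Could kinase and ATP carried into the binding step mislead me? Any further phosphorylation should be slow at 4 °C and would only extend the intended treatment. Each sample is split afterward, so both bead types receive the same carryover.

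Might phosphorylation simply change general stickiness? It might, but matched wild-type and mutant beads present the same surface and nearly the same DNA, and receive identical washes. Indiscriminate binding should therefore give no enrichment, while the mutation is already known to abolish the activity I care about.

Could the competitor or salt suppress the real complex? Both 100 mM KCl and 15 µg/mL poly(dI-dC) are moderate, and they chiefly weaken or divert nonspecific binding. At 50 nM apiece, the proteins are at a reasonable concentration for a complex stable enough to give a sequence-specific shift.

Would I miss a partner that never touches DNA? It should follow its DNA-binding subunit onto the wild-type beads and leave with it when 1 M KCl disrupts the DNA contacts. Whether the complex stays together after elution does not matter to the mass spectrometer.

Could phosphorylated peptides look like lost protein? They can alter the raw signal, but each enrichment compares the same protein within one treatment, so that effect largely cancels.

So is there anything I would change? No, I would run the bead-binding step as written. I am fairly confident that members of the complex will be enriched on wild-type beads, and that a substantial kinase-dependent change in membership will show across the four replicates.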